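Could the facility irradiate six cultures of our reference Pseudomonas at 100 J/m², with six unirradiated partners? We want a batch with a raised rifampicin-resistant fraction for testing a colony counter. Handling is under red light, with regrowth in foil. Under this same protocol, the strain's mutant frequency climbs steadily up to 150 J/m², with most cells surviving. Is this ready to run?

Light-driven repair is the usual worry, but your red light and foil take care of it.

A single large dose also makes me ask whether the treatment has overshot its most productive level. In yeast, two strong DNA nicks can add fewer gene copies than a strong and a weaker one. Similarly, sensitive pseudomonads can look unresponsive at 100 J/m² yet mutate well at 5 J/m², probably because the larger dose kills too many. That is why such a negative doesn't establish a lack of the mutagenic polymerase Pol V.

Overshooting, though, requires a response that has already turned downward. Yours is still climbing at this dose, and there is no heavy killing. We will run 100 J/m² as requested, at your usual density and depth.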